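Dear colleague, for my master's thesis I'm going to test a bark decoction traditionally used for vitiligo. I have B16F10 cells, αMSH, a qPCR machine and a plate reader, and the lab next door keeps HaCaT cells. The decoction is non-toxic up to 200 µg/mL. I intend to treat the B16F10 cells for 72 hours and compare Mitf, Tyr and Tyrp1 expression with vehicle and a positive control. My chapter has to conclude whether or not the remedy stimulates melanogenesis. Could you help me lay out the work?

Build in a test of the decoction together with an αMSH dose too low to act alone, which is called priming. An extract that stimulates melanogenesis can leave all three genes unchanged in plain B16F10 culture, even with a good positive control, yet raise them when primed. Nobody knows how many remedies behave this way, so let your first experiment decide.

1. In phenol red-free DMEM with 10% FBS, set up vehicle, 0.2 nM αMSH, decoction at 200 µg/mL, decoction plus 0.2 nM αMSH added together, and 20 nM αMSH.

2. Run qPCR at 72 hours. Calculate fold change as 2^(−ΔΔCt) with β-actin as the reference. Compare the combination with 0.2 nM αMSH alone, and everything else with vehicle.

3. Read the controls first. If 20 nM does not raise Mitf and Tyr, fix the assay, but don't worry if only Tyrp1 stays flat. If 0.2 nM has an effect, repeat with less.

4. If the decoction works alone, continue without priming. If only the combination works, prime your remaining experiments and write "active with priming".

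5. If neither works, borrow the HaCaT cells. Seed 1 × 10^6 per well of a six-well plate, add 2 × 10^5 B16F10 cells after 24 hours, and treat 12 hours later without αMSH. Keep your top dose, as Mitf and Tyr may respond only there. Compare with vehicle-treated co-cultures, using target and reference primers that do not amplify human transcripts.

6. Confirm with melanin at 3–5 days. Read the medium at 405 nm and subtract extract blanks. Dissolve the pellets in 1 N NaOH with 10% DMSO at 80°C for two hours, read them likewise, and normalize to protein.

In your chapter, state the condition under which any response appeared, and call the decoction inactive in these assays only if the retests are negative too.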